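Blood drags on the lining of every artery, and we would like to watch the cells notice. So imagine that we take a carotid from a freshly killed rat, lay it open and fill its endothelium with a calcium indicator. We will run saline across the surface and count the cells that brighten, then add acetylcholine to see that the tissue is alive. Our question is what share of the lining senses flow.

Your answer depends on how the rat dies. Use the pentobarbital product Pentoject, and the excised carotid gives almost no calcium response to flow, even after washing. Yet some nine-tenths of its cells still answer acetylcholine, so you would call the lining healthy and wrongly declare it indifferent to shear.

Another brand, Euthatal, preserves the response at 200 mg/kg intraperitoneally and gives you a working alternative. Carbon dioxide leaves it normal and is the default. For our experiment, then, we avoid Pentoject and kill the rat by approved CO₂ overdose.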